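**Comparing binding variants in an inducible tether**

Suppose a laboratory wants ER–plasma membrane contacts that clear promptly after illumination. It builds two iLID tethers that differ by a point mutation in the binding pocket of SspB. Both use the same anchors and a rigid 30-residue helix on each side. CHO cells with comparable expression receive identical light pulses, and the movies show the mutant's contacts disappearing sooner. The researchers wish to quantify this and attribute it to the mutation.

Before assigning a kinetic difference to a binding pair, check whether the constructs span different distances. Lengthening a rigid spacer speeds contact formation, enlarges contacts, slows their loss and raises the residual level, even with an unchanged dimerizer. In this case, the helices and anchors are identical. Reach is therefore equal, and the straightforward attribution to the mutation is sound.

Proceed with the standard analysis. Apply top-hat filtering and Otsu thresholding to the plasma membrane partner's images, omit pre-existing intracellular spots, and calculate the fraction of the cell footprint occupied by contacts. Use recovery frames acquired with light that does not activate iLID.

For each cell, fit A(t) = P + (A_peak − P)exp(−k_off·t), estimating the plateau P from the data. The recording should last long enough to show that this plateau is stable. Summarize speed as ln2/k_off and the remaining fraction as (P − A₀)/(A_peak − A₀), with A₀ the resting value. Compare these across independent experiments, and choose the mutant if it clears reliably sooner while still forming enough contacts for the intended work.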